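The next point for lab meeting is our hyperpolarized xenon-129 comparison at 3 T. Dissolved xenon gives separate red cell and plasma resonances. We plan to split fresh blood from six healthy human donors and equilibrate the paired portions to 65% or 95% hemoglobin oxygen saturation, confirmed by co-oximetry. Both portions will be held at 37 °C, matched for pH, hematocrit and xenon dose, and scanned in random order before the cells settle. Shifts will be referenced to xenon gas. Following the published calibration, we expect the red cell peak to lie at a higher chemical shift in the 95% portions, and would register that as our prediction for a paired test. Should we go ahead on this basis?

The prediction rests on a known property of human blood, namely that the red cell xenon resonance moves to higher shift as oxygenation rises, most steeply near full saturation. That is empirical knowledge, and it suggests a difference of a few ppm here. The question is whether anything between preparation and acquisition could erase or reverse it.

The blood starts fresh and human, so species differences and storage changes offer no reason to distrust the calibration. Splitting each donation gives both portions the same hemoglobin and membranes. Equilibration could remove carbon dioxide and alter pH, but pH is matched, as are temperature and hematocrit, and saturation is measured directly.

Xenon then enters, and its accompanying gas could displace some oxygen. Nearly all the oxygen is bound to hemoglobin, however, which buffers a brief exposure, and both portions receive the same dose. A slight drift might narrow the contrast but is very unlikely to close thirty percentage points.

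Once dissolved, xenon exchanges between plasma and cells while losing polarization. Faster relaxation in the less oxygenated portion reduces peak height without materially moving the peak. Exchange broadens the lines, but they lie roughly twenty ppm apart and remain resolved at 3 T. Settling would change the local cell fraction, but scanning precedes it, and random order prevents waiting time from consistently favouring either condition.

At readout, paramagnetic deoxyhemoglobin changes the bulk field in the sample, which a gas reference may not fully share. This effect does track saturation, so pairing cannot cancel it. For this saturation gap, though, it should amount to a tenth of a ppm or so, well below the expected difference. Six pairs should be adequate for a consistent shift so much larger than ordinary peak-fitting error.

None of these routes plausibly overturns the expected direction, and confidence in it is high. The study should go ahead unchanged, registering a higher red cell chemical shift at 95% saturation.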